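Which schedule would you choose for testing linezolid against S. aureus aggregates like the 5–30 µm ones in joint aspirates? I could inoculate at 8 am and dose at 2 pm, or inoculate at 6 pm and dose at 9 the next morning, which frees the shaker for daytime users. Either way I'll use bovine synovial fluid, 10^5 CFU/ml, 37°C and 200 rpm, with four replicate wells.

Those schedules give a growing target very different lengths of time to grow. In that situation a choice of convenience can change what the experiment is about.

Six hours tends to give the 5–30 µm aggregates you want, whereas fifteen is well past the 9 or so at which clumps become visible. Clumps are a legitimate model of joint infection too, but linezolid may perform differently against them, and you'd be assigning that performance to the wrong form.

Take the daytime schedule, and let aggregate size fix the exact hour. Not every lab finds the same timing, so first image your isolate, in your fluid lot and plates, before, at and after 6 hours. Dose when most cells are within your range and no clumps are visible, and shorten the incubation if they appear. Keep the overnight schedule for a separate test on visible clumps before you generalise about linezolid.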